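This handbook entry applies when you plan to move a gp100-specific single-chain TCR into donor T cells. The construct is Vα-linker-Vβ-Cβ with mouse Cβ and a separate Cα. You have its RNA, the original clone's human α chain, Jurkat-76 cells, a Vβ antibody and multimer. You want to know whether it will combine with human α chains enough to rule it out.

1. Silence the construct by CDR3α point mutation. With Cα, it must reach the surface but bind no multimer, so that restored binding identifies Vα replacement.
2. Express it alone, with Cα, with parental α, and with parental α plus human β of another Vβ family. Never omit β, because it can cut staining about fivefold, and α alone can condemn a usable construct.
3. Include unsilenced construct plus Cα, with and without unrelated α, to check intended binding.
4. Electroporate 5 μg RNA per 5 × 10^6 cells, and stain for Vβ and multimer after 12 hours. If nothing is rescued, try other α chains by Vβ staining, since they vary.
5. Test silenced construct plus parental α in primary T cells, substituting Cα for background. Measure binding and responses to peptide and processed antigen, because competition can conceal functional hybrids.
6. Keep the construct if β abolishes restored binding, but advance it only after step 5. If mispairing persists, add a Vα-linker disulfide and retest.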